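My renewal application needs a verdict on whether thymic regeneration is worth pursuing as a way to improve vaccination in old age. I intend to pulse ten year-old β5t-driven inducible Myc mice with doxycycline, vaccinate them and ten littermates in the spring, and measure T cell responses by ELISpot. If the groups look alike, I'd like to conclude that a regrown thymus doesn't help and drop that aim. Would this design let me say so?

It wouldn't. I can expect only about three of my ten to regrow a thymus, so a real benefit could disappear in the average. Reporter staining won't rescue me, because nonresponders label much like responders.

I need a pilot to establish our response rate and calibrate ultrasound volume against thymic cell counts. For ten responders, I should induce at least thirty mice. I'll scan them before vaccination, keep enlarged, unenlarged, treated aged and young animals apart in the analysis, and judge the aim on those comparisons.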